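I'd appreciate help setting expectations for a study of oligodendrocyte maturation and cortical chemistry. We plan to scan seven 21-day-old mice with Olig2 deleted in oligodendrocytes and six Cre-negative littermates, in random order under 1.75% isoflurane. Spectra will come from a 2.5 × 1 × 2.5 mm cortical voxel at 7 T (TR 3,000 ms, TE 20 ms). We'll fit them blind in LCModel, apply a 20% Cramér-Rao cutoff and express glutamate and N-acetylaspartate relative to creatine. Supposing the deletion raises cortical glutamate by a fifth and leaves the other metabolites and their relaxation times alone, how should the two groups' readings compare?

The detail that stands out is the voxel, which is only 6.25 microlitres, combined with a 20% Cramér-Rao cutoff. Small voxels give modest signal, and a percentage cutoff preferentially rejects low concentrations, because the same absolute error is a larger fraction of a smaller value. If it removed the lowest control glutamate readings, the control mean would rise and the group difference would shrink.

For that to happen, glutamate fits would have to sit near the threshold. Glutamate, N-acetylaspartate and total creatine are among the strongest brain signals, each present at roughly 6 to 12 mM. At 7 T with a 20 ms echo time, ordinary shimming and a few hundred averages, their bounds should be roughly 3 to 10%, and glutamate is reasonably well separated from glutamine. The cutoff matters for weak signals such as GABA, but it should remove few or none of your readings.

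The ratios should also track the underlying change. A 3,000 ms repetition time leaves some saturation, and the echo time costs a little signal, but with unchanged relaxation times those factors are the same in both groups. Creatine is unchanged under your assumption, so it is a stable denominator. Both groups also share the same age and anaesthetic.

You should therefore expect glutamate/creatine to be about 20% higher in the knockouts, with N-acetylaspartate/creatine essentially the same in both groups. For illustration, a control glutamate ratio of 1.3 would become about 1.56. If the scatter between animals, including measurement error, is roughly 10%, the standard error of the difference with seven and six mice will be about 6% of the control mean. A few individual readings may overlap, but the higher mean glutamate in the knockouts will probably be statistically detectable.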